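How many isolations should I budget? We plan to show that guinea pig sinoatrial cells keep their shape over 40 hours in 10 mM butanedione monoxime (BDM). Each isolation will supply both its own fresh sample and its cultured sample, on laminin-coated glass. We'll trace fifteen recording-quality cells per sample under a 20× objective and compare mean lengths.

Best answer: Most people would worry about variation between digestions, but pairing within each isolation already deals with that. I'd look at "recording-quality", which lets the sample be redrawn from a different part of the population each time. When that happens, the comparison reflects where you drew from. On strips that separate blood, for instance, plasma beside the red cells yields more protein, for unknown reasons, so moving the cut changes the result for identical blood.

Your quality threshold is the cut. It may admit most fresh cells but only exceptional cultured ones, pushing the apparent decline toward zero. More animals would just make that wrong answer more precise.

Adult mouse sinoatrial cells can shorten and round up by 40 hours in BDM, just as in unsupplemented medium, while a few stay pristine. At 20 µM, (S)-nitro-blebbistatin maintains length and spindle fraction, and about 6.5 µM blebbistatin maintains length with a small loss of spindles. The difference is unexplained, other labs' findings vary, and neither effects nor doses need carry over to guinea pig.

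So pilot about three isolations, each split among those conditions, including the unsupplemented control. Photograph random wide fields at both times, measure midline lengths, and divide elongated cells by all cells. Track cells per field to catch detachment. Then calculate your sample size from the decline and variability in that pilot.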